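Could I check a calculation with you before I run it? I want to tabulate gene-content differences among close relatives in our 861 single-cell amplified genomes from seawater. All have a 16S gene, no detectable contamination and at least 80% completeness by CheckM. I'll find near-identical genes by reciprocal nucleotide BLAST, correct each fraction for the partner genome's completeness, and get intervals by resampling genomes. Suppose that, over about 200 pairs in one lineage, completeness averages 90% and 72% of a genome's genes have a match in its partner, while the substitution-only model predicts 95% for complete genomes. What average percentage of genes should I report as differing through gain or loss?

The calculation starts with the partner's missing sequence. A gene can be matched only if its counterpart was recovered, so 72% divided by 0.90 gives 80% expected to match in complete genomes. The query's own incompleteness needs no second correction if its recovered genes are representative. The shortfall from the substitution-only prediction is 15 percentage points.

If that result proved wrong despite clean quality checks and tight intervals, the first suspect would be completeness itself. CheckM counts conserved markers, some of them clustered, while single-cell amplification loses DNA in blocks. Selecting genomes above 80% also favours those whose markers were recovered by luck. Resampling cannot reveal this shared bias. However, true recovery would have to be about 76% to erase the shortfall. An overestimate of a few points is more plausible, and recovery of 87% would still leave about 12 points.

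The second suspect would be genes that are present but miss the identity cutoff, because they evolve quickly or were replaced by divergent alleles. The model already allows for 5% failing through substitution, and the true figure would have to be about four times that to explain everything. This is unlikely for close relatives if the model allows for rate variation among genes. A relaxed protein search of the unmatched genes would show how many are merely divergent or fragmented.

The figure to report is therefore about 16%, calculated as 1 − 0.80/0.95, which allows for substitution also hiding some shared genes. The simple excess of unmatched genes is 15 percentage points. Describe it as a model-based estimate of the fraction of each genome's genes absent from its partner, give the genome-resampled interval, and note that each point of overestimated completeness inflates it by roughly one point.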